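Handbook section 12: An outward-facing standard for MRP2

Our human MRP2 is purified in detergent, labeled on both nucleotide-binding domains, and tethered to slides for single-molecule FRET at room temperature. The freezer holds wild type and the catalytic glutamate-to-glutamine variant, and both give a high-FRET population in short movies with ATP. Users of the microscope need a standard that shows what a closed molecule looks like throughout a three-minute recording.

The variant is only a candidate. Wild type stays closed for about 1/k_hydrolysis + 1/k_reopening, whereas the variant stays closed for 1/k_reverse, the time taken to undo closure. If hydrolysis is quick and the opening rates are alike, the mutation buys no time, however closed its structure looks.

1. Write down the requirement. A peak position needs only enough closed molecules. Keeping half of them closed for 180 seconds needs a mean dwell of 180/ln 2, or about 260 seconds.

2. Set up the variant, wild type with 1 mM orthovanadate, and untrapped wild type, each with 5 mM Mg-ATP and saturating substrate. Either trap can fail, so both are tested. Vanadate goes with wild type because it holds ADP in place after hydrolysis.

3. Preincubate for 10 to 20 minutes to allow many turnovers. This interval is untested, so check new fields until the high-FRET fraction levels off. Keep all ligands in the imaging buffer.

4. Record for longer than the untrapped dwell, because early bleaching makes cycling molecules appear locked. Start with 300 ms frames and low laser power, accepting that brief openings may be missed. Expect roughly 100 seconds of dye survival, and reduce exposure further to cover three minutes.

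5. Count and report molecules that never close in long ATP recordings. Leave them out of the kinetics, since they would inflate open times.

6. Obtain k_bleach from irreversible signal losses only, because a drop that recovers may be an opening. For dwells ending either way, calculate 1/τ_closed = 1/τ_observed − k_bleach.

7. Tabulate closed occupancy and τ_closed for all three samples. Adopt a trap only if it supplies enough closed molecules, clearly outlasts untrapped wild type, and meets step 1. Failing that, use closed segments, censoring at opening when estimating bleaching.

These settings derive from MRP1, which has one active ATPase site, so confirm them on MRP2.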